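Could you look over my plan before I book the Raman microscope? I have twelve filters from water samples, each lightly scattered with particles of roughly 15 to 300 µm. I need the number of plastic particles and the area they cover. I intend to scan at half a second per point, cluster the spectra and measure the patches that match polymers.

Your scan will probably undercount and lose even more area, because faint spectra from rims and whole particles remain unclassified. Photograph the filters in darkfield first, detect particles by local thresholding, and verify the detection against images you have marked yourself. Then spend about 20 s on one spectrum near the middle of each particle. Count those matching library polymers and add up their photographed areas. Reports on mapping losses are mixed, so also scan one field your way and compare its count and area with the confirmed optical values.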